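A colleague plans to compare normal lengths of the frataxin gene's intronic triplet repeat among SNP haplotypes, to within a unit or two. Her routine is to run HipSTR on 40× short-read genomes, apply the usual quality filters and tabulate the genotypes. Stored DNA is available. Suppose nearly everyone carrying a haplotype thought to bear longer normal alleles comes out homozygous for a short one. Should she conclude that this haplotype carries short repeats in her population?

That table would not support the conclusion. At the FXN repeat, which lies in an Alu element, HipSTR often reports just the short allele of someone who also carries a longer normal one. This happens even when the longer allele fits within a read, probably in part because fewer reads span it. Carriers then resemble homozygotes, and their haplotype looks shorter than it is. Rerunning with ExpansionHunter would not settle the matter, since its calls are affected too.

Her SNP haplotypes can stay, but the lengths need a new measurement. She should amplify the repeat by long-range PCR, check sizes on a gel, and sequence the purified amplicons by nanopore to roughly 3,000 repeat-spanning reads per person, with a single basecalling model. She should then run TRGT and examine individual reads, particularly where the gel or haplotype disagrees. Deep data can still be systematically off, so a subset needs independent sizing before she calls the counts exact.

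She should set the apparent homozygosity aside and sequence amplicons from everyone in every haplotype group.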